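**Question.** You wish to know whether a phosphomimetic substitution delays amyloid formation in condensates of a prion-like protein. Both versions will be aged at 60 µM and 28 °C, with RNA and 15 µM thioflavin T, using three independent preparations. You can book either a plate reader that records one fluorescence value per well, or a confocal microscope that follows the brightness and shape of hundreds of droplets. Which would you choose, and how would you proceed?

**Model answer.** One option sums a signal over the sample, while the other examines chosen objects in detail. Detail helps only if those objects visibly change as the reaction advances. If they do not, fast and slow reactions look alike, however many objects are followed.

The chosen objects here are droplets, which stain even when fresh, probably owing to their viscosity. They can go on looking equally bright and round as amyloid accumulates in the sample. This is unexplained and need not hold for every protein, but it means that the confocal could make both versions appear inert and conceal a real delay.

I would choose the plate reader and compare half-times. I would seal the plate, keep agitation identical, and set the gain so that preformed fibrils do not saturate the detector. Readings would start at mixing and continue every 15 minutes, with excitation at 440 nm and emission at 485 nm. After subtracting a blank containing RNA and dye, I would scale each clearly rising curve from zero for fresh condensates to one at the plateau, and compare the times at 0.5 across preparations. A curve still climbing needs a longer run, and a flat one is reported as no conversion detected. For both proteins, I would confirm new, unbranched fibrils by negative-stain electron microscopy of fresh and aged material, without requiring the droplets to brighten.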